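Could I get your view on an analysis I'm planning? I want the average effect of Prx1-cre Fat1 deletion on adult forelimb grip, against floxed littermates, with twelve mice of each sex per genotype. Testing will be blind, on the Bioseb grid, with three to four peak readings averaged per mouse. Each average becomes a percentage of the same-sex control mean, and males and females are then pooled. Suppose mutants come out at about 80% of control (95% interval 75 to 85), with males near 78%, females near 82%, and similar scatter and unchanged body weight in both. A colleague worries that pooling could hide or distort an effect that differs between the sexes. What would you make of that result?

Dividing each mouse's grip by its same-sex control mean removes the baseline difference between males and females and puts both on a proportional scale. With equal numbers, the pooled effect is then just the average of the male and female percentage effects. Any difference between those effects survives the normalisation and can still be seen by looking at the sexes separately.

So when would that average mislead? It would if one sex carried nearly all the deficit, or if the two moved in opposite directions. Here males are down about 22% and females about 18%, with similar scatter, so 20% describes both well. Working back from your interval, each sex's estimate is uncertain by roughly 7 points either way, and their difference by roughly 10. Both therefore show a deficit, and the 4-point gap is well within noise. You can't claim identical effects, but a modest difference wouldn't invalidate the average you set out to estimate.

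I'd take the result at face value. Prx1-cre Fat1 deletion lowers adult forelimb grip by about 20%, with a 95% interval of 15 to 25%, averaged across the sexes. Testing was blind, each mouse counts once, and unchanged body weight means the mutants aren't simply smaller overall. Report the pooled figure as your main result, with the individual mice marked by sex and the 78% and 82% alongside, so your colleague can see the agreement directly.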